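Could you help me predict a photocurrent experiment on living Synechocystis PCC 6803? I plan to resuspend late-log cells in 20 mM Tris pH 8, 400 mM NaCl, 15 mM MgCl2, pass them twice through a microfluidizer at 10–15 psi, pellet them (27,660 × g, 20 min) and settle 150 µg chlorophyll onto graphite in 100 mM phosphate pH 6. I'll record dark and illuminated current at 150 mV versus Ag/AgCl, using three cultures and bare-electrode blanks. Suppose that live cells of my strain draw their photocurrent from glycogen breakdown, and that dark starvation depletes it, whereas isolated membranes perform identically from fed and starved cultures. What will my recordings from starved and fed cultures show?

A microfluidizer shears cells by forcing them through a narrow channel, and the damage depends on pressure. Breaking Synechocystis efficiently takes roughly 15,000 psi or more, about a thousand times your setting. Rupture would matter, since fragments could give a current that ignores starvation, but your treatment is far too mild to make them the main source. Even if your gauge reads the air supply to an intensifier pump, the chamber would reach only a few thousand psi. You may loosen surface layers, but the pellet should consist mainly of intact, living cells.

Your fed cultures should therefore show a clear rise above the dark current on illumination, decaying again when the light goes off. Starved cultures should give a much smaller rise at the same chlorophyll loading, approaching the bare-electrode response if glycogen is thoroughly exhausted. Their dark current may also be lower. The equal performance of isolated membranes indicates that the photosynthetic machinery still works, so the drop reflects the loss of the cells' stored electron supply.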